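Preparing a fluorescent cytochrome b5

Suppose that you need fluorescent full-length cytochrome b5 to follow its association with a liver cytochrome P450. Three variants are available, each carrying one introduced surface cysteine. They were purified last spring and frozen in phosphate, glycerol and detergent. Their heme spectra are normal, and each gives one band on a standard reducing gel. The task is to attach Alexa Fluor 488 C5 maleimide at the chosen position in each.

The storage buffer contained no reductant, so these proteins may now be disulfide dimers, which a reducing gel would conceal. Routine TCEP treatment is no guarantee, since a b5 dimer can resist TCEP yet yield to about 10 mM DTT. The reason is unknown and the evidence is narrow, so test every variant.

First, treat an aliquot with 10 mM DTT for 30 minutes at room temperature. Run it beside untreated protein on nonreducing SDS-PAGE and look for a band at twice the monomer mass. If dimer persists, vary the concentration and time. Use TCEP only if the gel shows that it works. Reduce the batch under conditions that give essentially all monomer.

Next, desalt thoroughly, because DTT consumes maleimide. Before the thiols can reoxidize, add a fivefold molar excess of dye. Allow two hours at room temperature near pH 7.4, then remove free dye. Cysteine-free b5 treated in parallel should remain almost unlabeled.

Calculate dye concentration as the heme-corrected absorbance at 493 nm divided by the product of 72,000 M⁻¹ cm⁻¹ and the path length in centimeters. Expect about one dye per protein. If incorporation is low, revisit reduction and desalting. Extra dye or overnight incubation encourages reaction with lysines and the amino terminus, and that product can still give a binding signal that unlabeled b5 reverses. A fluorescent dimer that DTT splits is a warning, because its cysteines were occupied and the dye must be elsewhere.

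Finally, digest with trypsin and locate the dye by tandem mass spectrometry, since intact mass only counts dyes. Search for +698.099 Da and the hydrolyzed adduct at +716.110 Da, allowing both on cysteine, lysine and the amino terminus. Accept the probe when only the cysteine carries dye.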